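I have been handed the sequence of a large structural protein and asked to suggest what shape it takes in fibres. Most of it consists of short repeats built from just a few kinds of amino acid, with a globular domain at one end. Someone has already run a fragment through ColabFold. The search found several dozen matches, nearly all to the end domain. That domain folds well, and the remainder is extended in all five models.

The location of the matches is what catches my eye. Almost none reach the repeats, so AlphaFold2 was modelling them from practically one sequence. MMseqs2 probably suppressed the compositionally biased hits. I cannot yet infer either disorder or an absence of relatives.

My priority is a different search. I will keep the repeats unmasked, use fragments below about 1,000 residues with intact domains, and pool Jackhmmer hits from UniRef90, small BFD and MGnify. Minimum coverage of 50% and identity of 20% will be my starting filters, with coverage loosened if I lose the end domain's homologues. Support for this approach is limited, so I must compare non-gap counts along both alignments to see whether the repeats actually gain anything.

Next come five models, eight ensemble passes and Amber relaxation. If one topology recurs across independent runs and repeat domains, I will keep it even at a pLDDT around 50, while distrusting its atomic details. I will report both searches. Since the fold could still be invented, I will ask for diffraction, NMR and electron microscopy data on the fibres themselves.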